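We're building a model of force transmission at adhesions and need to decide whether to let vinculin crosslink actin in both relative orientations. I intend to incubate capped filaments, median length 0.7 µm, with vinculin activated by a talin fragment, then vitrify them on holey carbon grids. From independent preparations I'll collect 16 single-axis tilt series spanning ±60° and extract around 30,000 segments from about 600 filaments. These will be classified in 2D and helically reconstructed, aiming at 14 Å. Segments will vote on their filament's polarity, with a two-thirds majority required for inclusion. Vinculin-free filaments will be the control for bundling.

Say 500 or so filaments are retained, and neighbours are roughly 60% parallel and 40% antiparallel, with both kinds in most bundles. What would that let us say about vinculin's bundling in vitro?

I first wonder whether polarity errors could make purely parallel bundles look mixed. Getting 40% antiparallel pairs that way would require about 28% of filaments to be independently miscalled. The missing wedge does degrade some orientations more than others, but these filaments lie mostly in the ice plane, their helical symmetry supplies many subunit views, and actin polarity is discernible near 14 Å. Each filament gets about 50 votes. Those are not fully independent, but poor signal should mainly produce split votes and exclusion, and roughly five in six filaments pass. Neighbours also share nearly the same angle to the tilt axis, so the wedge would hardly reverse one selectively. I can't plausibly get to 28%.

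I also consider whether blotting could push unlinked filaments together. That would have to account for nearly all the antiparallel contacts, which is unlikely if they recur within most bundles and vinculin-free filaments stay dispersed.

I would conclude that talin-activated vinculin forms mixed-polarity bundles in vitro, and I would allow both crosslink orientations in the model. I would treat 60:40 as at most a modest parallel preference, since neighbour counts do not measure crosslink affinity or strength under load.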